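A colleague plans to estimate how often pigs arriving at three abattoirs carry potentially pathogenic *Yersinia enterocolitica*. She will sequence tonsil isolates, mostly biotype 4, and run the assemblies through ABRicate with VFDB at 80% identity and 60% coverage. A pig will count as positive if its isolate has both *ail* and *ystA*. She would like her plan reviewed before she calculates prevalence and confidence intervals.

The weak point is the *ail* call on which her case definition rests. With one VFDB version, these settings miss *ail* throughout collections of biotype 2/3, 4 and 5 carriers. Other virulence genes, including *ystA*, still appear. She could therefore obtain a believable table and a prevalence near zero, however many pigs carry the organism. Confidence intervals would reveal nothing about that error, and she cannot presume that her release is exempt.

She should annotate every assembly and extract *ail* from the annotations. Bakta 1.10.1 with an extraction script recovers the overlooked carriers.

Skipping that step is justified only if her unchanged pipeline finds *ail* in every independently confirmed control carrier, covering her lineages, and finds none in a non-carrier. *Y. pseudotuberculosis* is no substitute, since experience shows that the screen detects its gene anyway.

Her report should list software and database versions, thresholds and any control results. I recommend keeping the screen for *ystA*, taking *ail* from the annotations, and then calculating prevalence from the combined calls.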